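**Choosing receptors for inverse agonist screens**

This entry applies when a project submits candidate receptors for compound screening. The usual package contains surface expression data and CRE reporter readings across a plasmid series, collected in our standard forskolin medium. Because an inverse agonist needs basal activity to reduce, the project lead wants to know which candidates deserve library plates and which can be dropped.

1. Keep candidates that match empty vector, because simultaneous Gs and Gi activity can cancel at every plasmid dose.
2. Retest at 0, 5 and 50 µM forskolin initially, dividing by identically treated vector. Low backgrounds favor Gs detection, and high backgrounds favor Gi.
3. Apply pertussis toxin and, separately, Gαs/olf knockout, because removing either pathway uncovers the other. Verify both with known constitutive receptors.
4. Screen under a condition that exposes activity, since compounds blocking both pathways could otherwise look inert. Drop candidates from cAMP screening only if all conditions remain flat with working controls.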